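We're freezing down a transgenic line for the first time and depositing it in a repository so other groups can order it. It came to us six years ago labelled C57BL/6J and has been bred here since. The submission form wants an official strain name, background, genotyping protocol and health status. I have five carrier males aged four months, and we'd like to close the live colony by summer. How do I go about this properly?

Contact the repository now (MMRRC or EMMA, for example), since acceptance can take months and they often do the freezing. I would freeze sperm, for which your males are a good age.

1. Send tissue from all five for a SNP panel such as MiniMUGA. After six years, the label doesn't establish the background. Also type each male for the B6J deletion in the redox gene Nnt, using a PCR that distinguishes both alleles, since an intact copy from mixed founders can survive backcrossing. An intact allele rules out pure B6J, but the deletion doesn't prove purity. Report the panel results, Nnt status and breeding history separately, stating mixed if appropriate.
2. Check MGI for an existing name, or register one with the originator. The format is Tg(promoter-gene), followed by the line number and originating lab code. Confirm that your original transfer agreement permits redistribution.
3. Regenotype the donors, and supply primers, cycling conditions, band sizes, controls and a gel image. Say whether the assay distinguishes zygosity.
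4. Ask your vet for recent health reports, usually covering 12 to 18 months.
5. Freeze sperm from at least two or three males, preferably proven breeders, aiming for about 20 straws split between two tanks.
6. Keep breeding until a test thaw and IVF have succeeded, ideally giving live carriers. Allow two to three months, and pair two males now as insurance.

Choose embryos instead if you need to preserve homozygosity, several alleles or a mixed background that affects the phenotype, since sperm saves only half the genome of the recovered mice.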